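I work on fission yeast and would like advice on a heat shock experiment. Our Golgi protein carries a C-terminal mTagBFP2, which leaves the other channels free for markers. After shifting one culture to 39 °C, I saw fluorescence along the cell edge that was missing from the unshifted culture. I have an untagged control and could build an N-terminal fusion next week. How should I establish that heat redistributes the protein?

The standard checks are an untagged strain, a membrane marker and a fusion at the opposite end, but none tests the fluorophore itself. The first excludes autofluorescence, the second establishes position, and the third still contains mTagBFP2.

That matters because, in budding yeast, many mTagBFP2 fusions appear falsely at the plasma membrane in some experiments and look normal in others. The evidence is qualitative and does not cover fission yeast or heat shock, so treat it as a reason to check your own system.

Spend next week making a C-terminal GFP version, leaving the promoter, linker and copy number as they are. Run shifted and unshifted cultures of both strains together on a minimum of three days. Count the share of cells with edge fluorescence, keeping the days apart.

Conclude that heat redistributes the protein only if the GFP version also responds repeatedly. An edge seen solely with mTagBFP2 is probably caused by the tag. Until you know, mention the observation with that caveat and make no claim about transport.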